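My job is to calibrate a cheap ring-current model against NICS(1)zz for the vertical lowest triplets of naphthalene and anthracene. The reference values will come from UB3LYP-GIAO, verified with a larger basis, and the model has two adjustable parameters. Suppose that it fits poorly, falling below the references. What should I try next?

Before adding parameters, I notice that my standard has only been checked against itself, and such checks can't see a bias they share. Plankton feeding modes inferred from RNA can survive resampling yet flip with the reference database, probably because of gaps in it.

My equivalent of the database is UB3LYP, so I might distort a decent model until it calls nonaromatic rings antiaromatic. For reasons unknown, this functional runs about 10–30 ppm too positive for these triplets relative to full π-space CASSCF, however small the spin contamination.

I'll recompute the references with CASSCF-GIAO, all π electrons and orbitals active, and refit. Subtracting a constant won't do, as the gap differs between rings. If CASSCF is out of reach, I'll add UHF, which generally misses on the other side, and fit only to labels that both methods support.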